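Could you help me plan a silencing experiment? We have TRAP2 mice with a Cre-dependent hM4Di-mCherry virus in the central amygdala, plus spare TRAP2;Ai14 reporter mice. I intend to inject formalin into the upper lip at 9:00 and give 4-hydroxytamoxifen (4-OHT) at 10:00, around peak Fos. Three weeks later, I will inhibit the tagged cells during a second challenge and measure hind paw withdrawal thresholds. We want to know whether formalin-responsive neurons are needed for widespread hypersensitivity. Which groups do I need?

First, move the 4-OHT to 14:00. Restraint and needle puncture activate the central amygdala too, and the CreER they induce is still present at 10:00. Dosing then would put hM4Di into those cells permanently, so any behavioral effect could come from silencing handling-responsive neurons. Saline alone can still raise labeling at two hours. By five hours, that response has largely faded while formalin-driven activity continues.

1. Habituate the mice for five days. House them singly from three days before tagging until one day after. Avoid general anesthesia during tagging, since it activates this region.
2. Prepare fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80, and give 50 mg/kg intraperitoneally. An oil vehicle would need its own timing check.
3. The evidence for five hours is preliminary, so use your reporter mice to test formalin and saline at two and five hours, alongside 4-OHT alone.
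4. Count each hemisphere and subdivision separately at matched rostrocaudal levels. Expect the strongest labeling in the right capsular division.
5. Confirm that treatment leaves primary visual cortex labeling unchanged, then divide each reporter mouse's amygdala cell density by its visual cortex density.
6. Choose the delay at which saline approaches 4-OHT alone and formalin clearly exceeds saline, with mice as replicates. Keep that delay even if another tags more cells.
7. Tag three groups at that delay: formalin with hM4Di, saline with hM4Di, and formalin with mCherry only. Test each with agonist and vehicle, blind to group.

Your hypothesis predicts that the agonist reduces hypersensitivity more in the formalin hM4Di group than in either control. Late tagging favors neurons active as sensitization develops, which suits your question. It may miss cells active only during acute pain, so limit your conclusions accordingly.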